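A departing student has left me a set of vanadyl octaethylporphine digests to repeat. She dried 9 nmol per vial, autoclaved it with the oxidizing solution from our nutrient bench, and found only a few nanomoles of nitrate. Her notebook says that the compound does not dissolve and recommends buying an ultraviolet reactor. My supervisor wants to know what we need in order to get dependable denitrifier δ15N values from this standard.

First I must find out how much hydroxide was in that solution, and repeat the digestion at 0.5 M. Persulfate generates acid as it breaks down, enough at 0.05 M to neutralize about 0.1 M base. With ample alkali, this standard should convert almost fully from a dry film without irradiation. Her result therefore does not show that we need a reactor, although the role of alkalinity remains an inference.

For 100 mL, I will weigh 2.0 g of sodium hydroxide and 1.35 g of recrystallized potassium persulfate. I will keep her 9 nmol load, dry it completely in combusted vials, and add 1 mL. The tightly closed vials and full procedural blanks will get 55 minutes at 120°C.

Four nitrogens per molecule means I expect close to 36 nmol of nitrate by chemiluminescence after blank subtraction. I also want δ15N within 0.4‰ of the elemental analyzer figure.

Success would settle only the pure standard. Sediment extracts would still need ultraviolet pretreatment until treated and untreated halves matched in yield and δ15N.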